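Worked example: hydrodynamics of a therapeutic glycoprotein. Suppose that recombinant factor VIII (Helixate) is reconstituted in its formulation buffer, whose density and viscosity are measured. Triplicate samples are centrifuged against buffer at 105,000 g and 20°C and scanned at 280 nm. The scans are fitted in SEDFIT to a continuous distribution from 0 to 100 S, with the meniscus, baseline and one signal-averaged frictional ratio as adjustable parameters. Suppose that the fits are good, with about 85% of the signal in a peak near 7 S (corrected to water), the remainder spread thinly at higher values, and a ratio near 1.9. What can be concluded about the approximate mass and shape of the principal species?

A sedimentation coefficient alone does not fix mass, because a heavy, extended particle can move as fast as a lighter, compact one. The frictional ratio, obtained from boundary spreading, supplies the missing information. Taking a partial specific volume of about 0.72 mL/g for a glycoprotein, 7 S and a ratio of 1.9 give roughly 210 kDa and a Stokes radius of 7–8 nm. An uncertainty of 0.01 mL/g in that volume changes the mass by about 6%.

One concern is that the ratio is averaged over all species. However, the main peak supplies 85% of the signal and most of the information about diffusion. Even if the remainder had a ratio differing by 0.5, simple weighting would shift the average by less than 0.1, changing the mass by about 6%. This cannot alter the broad interpretation.

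A second concern is that full-length factor VIII varies in B-domain processing and glycosylation. Any unresolved heterogeneity that is fitted as diffusion lowers both the apparent ratio and the mass. The continuous distribution accommodates much of this spread, but some underestimate is plausible. For scale, a 280 kDa particle at 7 S would need a ratio near 2.3. Such a bias limits precision, but correcting it would only strengthen the evidence for a noncompact shape. A dimer of that particle would require an implausible ratio of about 3.6.

The principal species therefore has an apparent mass of roughly 200–250 kDa, consistent with individual heavy-chain/light-chain heterodimers carrying varying lengths of B domain. It has considerably more drag than a compact globular protein, whose ratio would be about 1.2–1.3. An extended or flexible, heavily hydrated glycoprotein fits these data, although they cannot separate elongation from the contributions of glycans and disorder, or establish a unique axial ratio.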